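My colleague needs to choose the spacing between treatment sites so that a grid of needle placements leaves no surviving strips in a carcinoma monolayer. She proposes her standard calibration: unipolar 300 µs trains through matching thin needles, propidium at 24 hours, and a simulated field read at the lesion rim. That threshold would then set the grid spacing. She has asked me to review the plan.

The spacing inherits any calibration error, so I recommend two changes. Replace the cathode with a 1.2-mm one, because thin cathodes bubble vigorously under such trains, and simulate the new pair. Then stain at 2–4 hours, when lesions are biggest. Calculate the threshold as voltage times the 1 V field at the rim beside the anode. By 24 hours that rim may have drawn inward, suggesting a tighter grid.

Why would it draw inward? That is unsettled. Dead cells may lift off while survivors move in, or some stained cells may be alive and eventually reseal. In the second case, early staining exaggerates killing and her grid could leave living strips. The uncertainty leaves the default timing intact, but makes it important to verify death independently.

Not every lab sees the same behavior, so she should check for gas and stain replicate wells at both times, switching to the later one if lesions expand. That comparison can detect shrinkage without explaining it.

I would approve spacing based on the early, wide-cathode threshold once a separate viability assay confirms the kill.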